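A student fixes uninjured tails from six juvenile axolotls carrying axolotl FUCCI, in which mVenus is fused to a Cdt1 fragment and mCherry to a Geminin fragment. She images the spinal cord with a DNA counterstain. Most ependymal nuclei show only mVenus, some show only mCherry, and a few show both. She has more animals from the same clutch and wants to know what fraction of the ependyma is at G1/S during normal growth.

Nuclei with both colors arise whenever the two probes escape degradation together. With this reporter, that happens at G1/S and again at G2/M, when the Cdt1 probe reappears and persists through mitosis.

**Question 1. Can she obtain the G1/S fraction from her present images?**

No. She can pick out mitoses by their condensed chromatin, then assign mVenus-only nuclei to G0/G1 and mCherry-only nuclei to S/G2. Colorless nuclei stay unassigned and, if common, suggest silencing or signal loss. The remaining double-positives must be called "G1/S or G2/M." Calling them all G1/S would inflate her answer by every G2/M cell among them.

**Question 2. What should she do with the remaining animals?**

She should supply EdU for a long period ending at fixation. It should exceed G2 plus M, roughly 9 hours in spinal cord, without letting labeled daughters reach another G1/S. Cells now at G2/M will have been replicating during that period and will be labeled. Cells at G1/S will not yet have incorporated EdU. A brief pulse would leave both largely blank.

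After setting mitoses aside, she calculates:

G1/S fraction = double-positive fraction × EdU-negative share of double-positives.

If half were unlabeled, for instance, color alone would have doubled her answer.

**Question 3. How can she tell whether to trust the split?**

Mitoses and most mCherry-only nuclei should be labeled, and mVenus-only nuclei should be essentially unlabeled. She should extend the pulse if mitoses lack EdU and cut it back if many mVenus-only nuclei have it.

She cannot borrow a proportion from regenerating cord, where synchrony can put nearly all double-positives at G1/S. Evidence in uninjured tissue is thin, and findings differ between labs. She should check the second window herself by examining the colors of mitotic cells or following live cells through a cycle.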